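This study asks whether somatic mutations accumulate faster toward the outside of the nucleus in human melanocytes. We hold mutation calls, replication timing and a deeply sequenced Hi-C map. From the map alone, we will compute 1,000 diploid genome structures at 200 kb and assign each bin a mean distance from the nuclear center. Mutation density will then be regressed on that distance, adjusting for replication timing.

The regression needs trustworthy distances, so modeling will admit interchromosomal contacts in descending stages, converging at each, until the probability reaches about 0.002. Although that means only two structures per contact, these scarce encounters add up to much of the information that places chromosomes. Ending at 0.01, or even 0.008, would distort our predictor and could bias the slope. We will compare radial profiles across the final stages and independent runs, and flag them as unsettled if stages differ more. Because support for 0.002 is limited to simulation, imaging will verify selected positions.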